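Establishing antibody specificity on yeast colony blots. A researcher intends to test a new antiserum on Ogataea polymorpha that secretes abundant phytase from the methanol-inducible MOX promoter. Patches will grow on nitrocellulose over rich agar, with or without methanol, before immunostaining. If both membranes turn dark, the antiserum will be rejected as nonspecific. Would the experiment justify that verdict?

It would not, because the uninduced membrane might carry real phytase. In Pichia pastoris, a MutS strain secreting albumin from AOX1 stains as darkly over buffered complex agar with no added methanol as with 1%. For another yeast and promoter, this is a risk to check.

Specificity is tested with cells that cannot make the recombinant antigen. Patch the same host carrying an empty vector beside the producer on every membrane. Use an inducing plate, a neighboring methanol-free plate, and a sealed methanol-free plate incubated elsewhere. Remove the cells and develop the membranes together, photographing early and late so that saturation cannot hide a difference.

A dark empty-vector patch shows assay background that needs resolving. A pale one beside a dark producer supports specificity, even where no methanol was added. Omitting methanol is an acceptable control only if the producer is no darker than the empty-vector strain on the isolated plate.

The researcher should judge the antiserum by the contrast between the two strains, then confirm its target by Western blot.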